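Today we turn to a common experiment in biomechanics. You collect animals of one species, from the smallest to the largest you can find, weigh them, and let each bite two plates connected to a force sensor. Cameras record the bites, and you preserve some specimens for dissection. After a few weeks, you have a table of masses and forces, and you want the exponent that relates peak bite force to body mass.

Small animals must open wider to fit the plates, so you might compensate them using one force-angle curve for everybody. But the angle of greatest force can itself change with size. A small animal gaping widely may be nearer its optimum than a large one barely opening, and your correction would then push the exponent the wrong way.

First, use several plate spacings within every size class, so that angle and mass can be separated. Film from two directions to locate the joint axis, contact point and opening angle θ.

Second, divide each force by the cosine of the angle between bite direction and sensor axis. Multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and correct any differences in sensor leverage.

Third, measure anatomy across sizes and write:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

V is muscle volume, Lopt optimal fibre length and Lo the out-lever. Rotate the jaw geometrically to get fibre length L, pennation angle φ and effective in-lever Li. Take peak stress σ and shape β from your species or a close relative.

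Fourth, and most importantly, fit the angle where L equals Lopt separately for each class by nonlinear least squares. Aim for at least eight animals within about 25% of each dissected specimen's mass. Regress that angle on mass, and share an optimum only if the data support it.

Finally, scale each curve to a maximum of one, giving f. Divide the standardised forces by f and refit log force against log mass. The exponent moves by minus the slope of log f on log mass.

Check that scatter shrinks, residuals lose their dependence on angle, and the optimum's trend survives removing sparse classes. A good fit is not independent validation. Evidence for the shift comes from one species and assumes maximal activation, negligible passive force and size-independent σ and β, so establish its direction yourself.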